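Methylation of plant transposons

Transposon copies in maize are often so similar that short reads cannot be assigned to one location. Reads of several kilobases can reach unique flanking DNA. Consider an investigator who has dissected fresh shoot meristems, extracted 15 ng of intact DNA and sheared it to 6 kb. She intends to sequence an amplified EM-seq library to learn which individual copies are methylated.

With so few long templates, denaturation deserves particular care. The customary 20% formamide at 85 °C reduces yield, probably through strand breaks that amplification cannot undo. She should instead elute the protected DNA in 6.6 µL, add 13.4 µL formamide (about 67% final), incubate at 80 °C for 10 minutes and cool immediately. APOBEC remains active when this mixture is diluted directly into a 100 µL reaction. Complexity should also improve, although this is unconfirmed in plants and merits a split-sample check. Because plants methylate non-CpG cytosines, she should assess conversion with an unmethylated spike-in.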